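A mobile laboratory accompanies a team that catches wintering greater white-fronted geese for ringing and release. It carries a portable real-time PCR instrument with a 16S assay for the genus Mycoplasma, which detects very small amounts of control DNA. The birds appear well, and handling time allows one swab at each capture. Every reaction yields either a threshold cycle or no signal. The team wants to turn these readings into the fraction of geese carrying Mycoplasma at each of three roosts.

A true positive requires three events. The goose is a carrier, with probability p. The swab collects the organism from that carrier, with probability s. The assay detects the collected DNA, with probability d. Ignoring contamination, the expected positive fraction is

f = p × s × d.

Thus f approaches p only when both s and d approach one. A sensitive instrument improves d, but s depends on where the organism lives. For two sites in the same birds, with similar assay performance,

f(throat) / f(cloaca) ≈ s(throat) / s(cloaca).

Experience with chickens suggests the throat. Goose mycoplasmas, however, mainly occupy the cloaca and reproductive tract, in healthy wild birds as well as farm stock. The ratio may therefore be a tenth or less, and the single swab should be cloacal. The procedure follows from these terms.

1. To maximise s, gently rotate a sterile synthetic swab against the cloacal lining, 1–2 cm inside the vent.
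2. To preserve d, keep it cool in PCR-compatible medium and freeze it that day at −20 °C or below unless extracting at once.
3. Run the genus assay with an internal amplification control, since faecal inhibitors lower d.
4. Identify positives with assays for M. anserisalpingitidis first, then M. anseris, M. anatis and M. cloacale.
5. Sequence 16S from unmatched positives, because discarding unnamed species would lower f again. Confirm some M. anserisalpingitidis results through partial rpoB sequences.
6. Calculate positives divided by birds tested for each roost, stating host and swab site.

The size of the ratio is poorly established, especially in live birds. To check it, seek permission to swab both sites in a subset and compare cloaca-only with throat-only positives. The result measures DNA carriage, without establishing disease, and the site preference does not extend to respiratory investigations or unrelated birds.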